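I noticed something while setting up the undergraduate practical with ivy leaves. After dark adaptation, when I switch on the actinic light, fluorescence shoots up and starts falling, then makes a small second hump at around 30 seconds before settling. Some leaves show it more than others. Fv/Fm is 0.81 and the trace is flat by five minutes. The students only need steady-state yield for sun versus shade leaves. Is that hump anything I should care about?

That hump is a normal part of fluorescence induction, and it won't affect your steady-state yields. It is usually called the M peak: fluorescence rises to a peak (P), dips (S), rises again (M) and settles to its terminal level (T). It reflects photochemical and non-photochemical quenching adjusting as the Calvin cycle gets going after darkness. Its size varies with a leaf's light history and time in the dark, so differences between leaves are expected, and 0.81 is a healthy Fv/Fm.

For the practical, three things will keep the comparison fair:

1. Have students apply the saturating pulse once the trace is flat, after checking that five minutes is enough for both leaf types.
2. Use the same actinic intensity and probe distance throughout, because yield depends strongly on the light reaching the leaf.
3. Keep cut stems in water, since closing stomata will lower the yield.

A line in the handout saying that a small second peak is normal will stop students from restarting a perfectly good run.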